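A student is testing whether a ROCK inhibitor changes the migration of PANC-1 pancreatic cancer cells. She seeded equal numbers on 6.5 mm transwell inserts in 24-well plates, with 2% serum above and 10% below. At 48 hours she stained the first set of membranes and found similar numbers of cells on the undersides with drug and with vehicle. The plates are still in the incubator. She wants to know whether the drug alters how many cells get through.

Start with what can happen to a cell that has passed through a pore. It can stay on the membrane, float in the lower medium, or settle on the well floor. Call the first population U and the other two together D. Setting aside division and death, total crossing is T = U + D.

If a fraction f lets go, the stain shows only U = (1 − f)T. A drug that raises both T and f can therefore leave U unchanged. That is a real possibility here, because the assay is long, both chambers contain serum, and the drug acts on the cytoskeleton. Since f has no standard value, she must measure D.

1. Keep the lower wells, with serum matched between groups. Use separate wells for 24, 48, and 72 hours where possible, lifting each insert gently and counting its underside.
2. Collect and pellet the lower medium, then count viable floating cells.
3. Fix the floor with 70% ethanol, wash gently twice with PBS, and count about eight random fields at 100×. Image the entire floor if cells are sparse or clustered.
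4. For each surface, calculate total cells = mean per field × surface area / field area. Use 0.33 cm² for the membrane and 1.9 cm² for the floor. Adding raw field counts would underweight the floor about sixfold.
5. Add floor and floating totals to obtain D. Report U, D, U + D, and the missed fraction, D/(U + D).

Equal U with higher D means that more cells accumulated beyond the membrane. If D is negligible in both groups, her original comparison stands.

Because division and death also change these totals, she should check viability and repeat with mitomycin C titrated to stop division without killing cells. Any claim of faster movement needs its own test, such as wound closure.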